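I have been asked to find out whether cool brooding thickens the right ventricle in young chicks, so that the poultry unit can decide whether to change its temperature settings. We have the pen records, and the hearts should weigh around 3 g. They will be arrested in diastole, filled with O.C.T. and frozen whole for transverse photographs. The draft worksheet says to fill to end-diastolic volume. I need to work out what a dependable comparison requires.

Even one stroke volume of O.C.T. can split a small bird's right ventricular wall during freezing, probably because the medium expands against stiffening tissue. I could lose the very wall this decision depends on.

I will give each ventricle half its predicted stroke volume, or 0.5 × 0.175 × M^1.05 mL for heart mass M in grams. At 3 g, that is 0.28 mL, roughly a third of the worksheet's target. The best fraction is unknown, so I will section frozen spares, lower it if they split, and use one fraction throughout.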